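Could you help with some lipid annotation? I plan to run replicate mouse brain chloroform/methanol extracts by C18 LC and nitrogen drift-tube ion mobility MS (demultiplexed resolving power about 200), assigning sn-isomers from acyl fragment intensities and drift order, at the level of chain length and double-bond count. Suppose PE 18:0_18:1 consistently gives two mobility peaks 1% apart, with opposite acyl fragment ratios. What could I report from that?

If this annotation later proved wrong despite clean blanks and agreeing replicates, the likeliest hidden step would be equating two mobility peaks with two sn-isomers. Brain contains both 18:1 n-9 and n-7, which give identical precursor and carboxylate masses and can differ slightly in mobility. To fool you, though, moving the double bond would have to reverse the acyl fragment ratio as well. That ratio depends mainly on glycerol position, so double-bond isomers should favour the same fragment. They could sit within either peak, but they explain your reversal poorly and don't affect annotation at your chosen level.

The other step I'd question is assigning fragments to each peak. At a resolving power of 200, peaks are about 0.5% wide, so yours are two widths apart, and a demultiplexing echo would repeat its parent's ratio. The M+2 isotopologue of PE 18:1/18:1 could contribute both m/z 281 and 283, but C18 normally separates it well, and it would reveal itself with a strong 282.

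You can reasonably report both PE 18:0/18:1 and PE 18:1/18:0. In negative mode at moderate collision energy, the sn-2 carboxylate is normally stronger, so the peak favouring m/z 281.25 is PE 18:0/18:1 and the one favouring 283.26 is PE 18:1/18:0. State that the assignments rest on fragment ratios, with drift order as support, give relative areas as approximate proportions, and leave double-bond position and geometry unspecified.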